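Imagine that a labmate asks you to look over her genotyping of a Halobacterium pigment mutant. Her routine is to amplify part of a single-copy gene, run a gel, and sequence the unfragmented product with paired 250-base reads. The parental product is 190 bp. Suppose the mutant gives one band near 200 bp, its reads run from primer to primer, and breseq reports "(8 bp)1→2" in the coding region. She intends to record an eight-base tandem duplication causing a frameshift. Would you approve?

Calls of this kind arise in two ways. Replication slippage places a second copy of a few bases directly beside the first. Alternatively, an insertion sequence duplicates its target and sits between the copies. In short-read resequencing of Halobacterium genomes, breseq can show only that duplicated target and omit a kilobase or more of inserted DNA. This matters when the evidence consists of junction reads that never cross the whole altered site.

Her reads do cross it. Each begins at one primer, passes through both copies and reaches the other primer, in a product about 200 bp long. That molecule has no room for a kilobase element, and every base between the flanks has been read directly. Neither the mapping of repeated DNA nor the annotation of the reference affects this conclusion.

Her interpretation of the coding change is also right, because eight is not a multiple of three. Approve the entry as an eight-base tandem duplication with a frameshift, and let her add the mutant to the strain list.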